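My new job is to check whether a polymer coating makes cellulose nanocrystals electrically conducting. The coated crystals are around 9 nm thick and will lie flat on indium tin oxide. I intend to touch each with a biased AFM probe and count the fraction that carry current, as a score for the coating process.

That score could include failures. Below roughly 20 nm, well past tunnelling distances, some instruments show current even on insulators; it may leak between probe and substrate. The threshold differs among labs and is sometimes far smaller, so ours needs testing.

Uncoated crystals of similar thickness will be my insulator, and gold particles my conductor, with probe, load and substrate unchanged. Each sweep gets its tip height written beside it. I'll score the coating only if, near 9 nm, gold conducts and uncoated crystals give nothing but noise.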